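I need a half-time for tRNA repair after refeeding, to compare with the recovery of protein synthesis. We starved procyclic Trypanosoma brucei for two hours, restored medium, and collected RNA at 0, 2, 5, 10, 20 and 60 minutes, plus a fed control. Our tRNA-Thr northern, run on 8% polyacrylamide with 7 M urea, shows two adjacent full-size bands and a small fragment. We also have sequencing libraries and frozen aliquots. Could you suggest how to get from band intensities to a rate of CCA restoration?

Blots like yours arise because starvation removes CCA tails from much of the tRNA pool, and refeeding allows their restoration. A body probe detects both forms. For threonine tRNA on your gel, the tailless form runs above the intact one despite being three nucleotides shorter, possibly because some folding persists in urea. Assigning the bands by length would make repair look like continued damage, so settle their identities before fitting anything.

1. Test the ends, which matters most. Deacylate time-zero and fed RNA in 100 mM Tris-HCl, pH 9, for 30 minutes at 37 °C, and recover the RNA. Ligate an adapter with a splint requiring full CCA, including no-ligase controls. Expect only the lower band of the pair to shift.
2. Rule out other upper bands. A band due to charging should disappear in the deacylated control. A precursor should appear when you reprobe for leader or trailer.
3. Compare the lanes over time. The upper band should be prominent at time zero and fade rapidly toward the fed level.
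4. Classify reads as having complete, partial or missing tails, allowing for the absence of CCA from the genome. Tailless reads should fall with the upper band. Compare trends only, since library preparation biases the proportions.
5. If you want further support, run matched transcripts with and without CCA. They lack native modifications, so they cannot settle the assignment alone.
6. Once the end test, reads and time course agree, measure background-subtracted, unsaturated signals and calculate f = trimmed / (trimmed + intact). Leave out the 3′ half near 37 nucleotides, which can linger for up to two hours and would distort the curve.
7. If the decline looks exponential, fit f(t) = f_fed + (f_0 − f_fed) × exp(−kt), and report ln(2)/k as the apparent half-time. If recovery is mostly complete by two minutes, collect earlier samples before comparing it with protein synthesis.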